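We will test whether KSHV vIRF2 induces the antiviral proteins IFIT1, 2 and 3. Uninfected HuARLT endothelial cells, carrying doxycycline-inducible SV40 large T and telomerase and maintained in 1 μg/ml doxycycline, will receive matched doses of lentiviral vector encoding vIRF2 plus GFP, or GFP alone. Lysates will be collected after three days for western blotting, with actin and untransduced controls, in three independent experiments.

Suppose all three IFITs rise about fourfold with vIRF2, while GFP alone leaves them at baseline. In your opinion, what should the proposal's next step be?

I first ask what an IFIT band reports. These proteins rise with interferon signalling or direct IRF3 activation, so they can respond to many things besides vIRF2. Lentiviral particles and contaminating nucleic acids are obvious candidates. If transduction alone were responsible, though, I would expect the matched GFP vector to raise them too, and it stays at the untransduced baseline. The vIRF2 stock would have to be considerably more stimulatory. A longer insert can lower titre and require more particles, so that is possible, but a fourfold response against none at all makes it the less likely explanation.

Next I wonder about the cells. SV40 large T can raise interferon-stimulated gene expression, and doxycycline keeps it switched on. However, all three groups share that background, so it cannot by itself produce the difference. It might influence the size of the response, which limits extrapolation to primary endothelium without undermining this comparison.

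The three IFITs are also regulated together, so their agreement could reflect one general interferon response. That would still be induction by vIRF2, and is a question about mechanism. If vIRF2 did nothing, I would expect three similar sets of lanes.

I would therefore accept that vIRF2 expression raises IFIT1, 2 and 3 in these cells and move on to how it does so. The next experiment should be a time course of IFIT mRNAs, interferon beta, another responsive gene such as MX1, and phosphorylated STAT1, with and without JAK inhibition or type I interferon receptor blockade. An early-stop vIRF2 vector would fit conveniently here to confirm that the protein is required. Induction that survives blockade would favour an interferon-independent route, while its loss would implicate interferon signalling. I would then test relevance during infection by removing vIRF2 from KSHV and asking whether IFIT levels and lytic replication change.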